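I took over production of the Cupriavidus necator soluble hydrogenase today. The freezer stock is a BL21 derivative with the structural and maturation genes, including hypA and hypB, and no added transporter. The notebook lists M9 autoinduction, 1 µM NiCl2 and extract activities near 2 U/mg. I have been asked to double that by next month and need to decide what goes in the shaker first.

My instinct is to add nickel, but 1 µM probably suffices here, and 25–100 µM could lower activity. Extra metal partly rescues missing HypA and HypB, which I already have. It won't mimic a permease, so HoxN1 is my likelier route.

Still, labs disagree for reasons nobody knows, and IPTG-induced regulatory hydrogenase can profit from 100 µM even with a permease. I'll check 0, 0.3, 1, 5, 25, 100 and 500 µM in triplicate, with and without HoxN1, log growth and U/mg, and keep the least nickel that gives top activity.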